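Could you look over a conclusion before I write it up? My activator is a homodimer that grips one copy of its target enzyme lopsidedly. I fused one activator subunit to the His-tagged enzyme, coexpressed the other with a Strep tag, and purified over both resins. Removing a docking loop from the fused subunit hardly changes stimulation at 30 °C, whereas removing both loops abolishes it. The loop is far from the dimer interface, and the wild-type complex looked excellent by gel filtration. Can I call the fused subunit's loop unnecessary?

Run that mutant through size exclusion with multiangle light scattering at 30 °C, in assay buffer, before making the claim. Two resins establish only what was together at capture. Enzyme contacts can hold the whole assembly together, so losing even a distant loop can release the unfused subunit. It then forms wild-type homodimers, which may stimulate the enzyme in trans and hide a serious defect.

Make the reciprocal deletion too, and check all four constructs, since a sound wild type cannot vouch for its mutants. Keep only early, stoichiometric fractions from the second resin, gel-filter cold and assay promptly. Look for one species of the predicted mass, without free dimer or material near twice that mass.

If both single mutants stay intact without trading subunits, compare their retained activity as (mutant − double deletion)/(wild type − double deletion). If yours separates, report its rate as that of a mixture, alongside enzyme alone and enzyme plus free activator. Then rely on the reciprocal mutant. If it is intact and fully active, the loop you meant to dismiss is sufficient.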